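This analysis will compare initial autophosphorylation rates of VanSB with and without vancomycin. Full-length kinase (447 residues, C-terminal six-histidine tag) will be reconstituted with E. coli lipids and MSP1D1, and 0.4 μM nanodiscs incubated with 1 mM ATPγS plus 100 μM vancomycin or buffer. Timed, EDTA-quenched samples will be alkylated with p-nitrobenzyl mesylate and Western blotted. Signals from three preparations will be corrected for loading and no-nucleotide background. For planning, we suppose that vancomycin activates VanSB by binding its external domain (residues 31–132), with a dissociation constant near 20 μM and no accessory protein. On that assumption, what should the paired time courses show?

Vancomycin and ATPγS must reach opposite sides of the membrane, since the sensor is external and the kinase domain is cytoplasmic. In sealed liposomes, this could hide activation. A nanodisc is an open patch of bilayer with both faces exposed, so both compounds can reach the same kinase regardless of how it inserted. Orientation therefore does not limit this comparison.

Vancomycin at 100 μM is in large excess over 0.4 μM nanodiscs, so its free concentration stays close to the total. Expected sensor occupancy is 100/(100 + 20), or about 83%. ATPγS is also in large excess and will not be appreciably depleted. It generally reacts more slowly than ATP, but both arms share that, and the slower reaction makes the early phase easier to sample.

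On the stated assumption, the corrected thiophosphorylated VanSB signal should rise faster with vancomycin than with buffer in each preparation. Both courses should start near zero and be approximately linear at first, with the buffer slope reflecting basal activity. The size of the increase cannot be predicted from affinity alone. If bound kinase works F times as fast as unbound kinase, the ratio of slopes should be about 0.17 + 0.83F. For illustration, fivefold intrinsic activation would appear as roughly 4.3-fold.

We will run paired samples on the same blot, keep exposures within the linear detection range, and fit only the early, linear points. The curves may converge later as the available histidines become modified, so similar endpoints would not count against activation. We will calculate one vancomycin-to-buffer slope ratio per preparation and report all three with their mean and spread. Ratios consistently above one are the predicted result and would support direct activation of VanSB without an accessory protein.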